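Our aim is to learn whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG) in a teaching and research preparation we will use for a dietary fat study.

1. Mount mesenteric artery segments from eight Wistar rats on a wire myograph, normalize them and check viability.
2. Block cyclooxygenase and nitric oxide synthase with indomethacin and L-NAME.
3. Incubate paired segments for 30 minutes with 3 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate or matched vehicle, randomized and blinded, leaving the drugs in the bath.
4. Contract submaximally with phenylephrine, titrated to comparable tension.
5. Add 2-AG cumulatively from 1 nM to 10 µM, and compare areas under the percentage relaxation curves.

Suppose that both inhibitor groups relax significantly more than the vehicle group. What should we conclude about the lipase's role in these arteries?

Agreement between two inhibitors is persuasive only if they are unlikely to share another target, and I am not convinced these qualify. Methylarachidonoyl fluorophosphonate at 10 µM inhibits many serine hydrolases. JZL184 is more selective, but it is weaker against the rat lipase than the mouse enzyme, and at 3 µM it may also inhibit carboxylesterases and some fatty acid amide hydrolase. Both could therefore protect 2-AG through an enzyme other than the intended one.

I also wonder what the artery actually encounters. In warm bicarbonate buffer, 2-AG rearranges to 1-AG over the time a cumulative curve takes. Blocking hydrolysis would preserve both, so the extra relaxation could partly belong to the isomer. That limits claims about the active molecule, though it would not undo a role for the lipase, which cleaves both. Diversion into prostanoids or altered nitric oxide production is an unlikely explanation with indomethacin and L-NAME present, and pairing, blinding and matched tension deal with the obvious allocation and starting tone biases.

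What matched tension does not establish is that the tone will last. The inhibitors remain in the bath, where they could weaken sustained contraction by letting the artery's own monoacylglycerols accumulate or, for the broad inhibitor, by blocking phospholipases. Titrating phenylephrine could conceal that weakness at the outset. Any faster fade would then be scored as relaxation to 2-AG, and the area under the curve would accumulate it across every dose. I see no group that separates these possibilities, because the vehicle segments control for the inhibitors' solvent and still receive 2-AG.

I would conclude that the inhibitors increase the loss of tone during 2-AG exposure, which is consistent with hydrolysis limiting the response. Monoacylglycerol lipase is the most plausible candidate, but I am fairly sure this result alone cannot establish its role. Before building the dietary study on it, I would run time controls with each inhibitor and only the 2-AG solvent, and confirm any remaining enhancement with a more selective inhibitor such as KML29.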